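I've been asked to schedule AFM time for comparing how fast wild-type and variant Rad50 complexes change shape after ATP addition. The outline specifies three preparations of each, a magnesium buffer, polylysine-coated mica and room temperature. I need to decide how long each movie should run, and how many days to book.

Movie length depends on response time, and here that will be measured on molecules stuck firmly to a surface. If pulling free of a support becomes the slowest step, proteins with different intrinsic speeds can look equally slow. A charged support might withhold ligand too.

Polylysine could do either to Rad50 and its ATP, so I might book long sessions and still miss a real difference. That's only a suspicion, drawn from P2X4. This channel needs minutes and 1 mM ATP on poly-D-lysine, but seconds with 200 µM caged ATP on KCl-treated mica, for reasons not fully established.

I'll book one pilot day first, to find the weakest attachment that allows imaging. I'll run wild type on polylysine and on uncoated mica given 30 minutes in 1 M KCl, with the same imaging buffer and ATP delivery. If the coating hinders it, the uncoated sample should respond earlier. I'll tolerate wandering, try averaging about ten aligned particles at matched times, and set the movie length from the loosest usable surface.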